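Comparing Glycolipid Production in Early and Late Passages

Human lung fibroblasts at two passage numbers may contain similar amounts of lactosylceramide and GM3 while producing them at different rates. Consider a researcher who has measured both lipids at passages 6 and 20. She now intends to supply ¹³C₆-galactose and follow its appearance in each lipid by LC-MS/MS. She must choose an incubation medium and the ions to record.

She should add 2.5 mM tracer to ordinary DMEM containing 25 mM glucose, without starving the cells. Contrary to what isotope dilution predicts, reducing or omitting glucose reportedly weakens labeling considerably, perhaps by slowing synthesis. Support is only qualitative, but she can compare labeled amounts and fractions after 24 hours at 0, 5 and 25 mM glucose with tracer unchanged.

For both lipids, she should sum M+6 and M+12, adding 6.02 and 12.04 to singly charged precursors. Epimerization labels their glucose residue too, putting over two-thirds of labeled molecules at M+12 despite plentiful glucose.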